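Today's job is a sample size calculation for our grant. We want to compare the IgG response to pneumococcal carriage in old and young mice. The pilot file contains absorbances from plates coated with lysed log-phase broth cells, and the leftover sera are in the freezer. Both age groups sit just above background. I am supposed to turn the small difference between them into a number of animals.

Carriage sera generally recognize biofilm lysate better than broth lysate, which fits the way pneumococci grow in the nose. The pilot may therefore understate both the response and any age difference. If I use it as it stands, I could request far too many mice or abandon a sound question.

I need to rerun the leftovers first. I'll confirm with crystal violet that our coating strain is a good biofilm former, because otherwise I can expect little gain. Then I'll prepare identical lysates from a washed 24-hour dish biofilm and a mid-log culture, match them by BCA, and coat each at 2 µg/mL. All sera, with naive controls of both ages, will go on both at an unsaturated dilution.

For each coating, I'll estimate the standard deviation s and a worthwhile difference d. Roughly 16s²/d² mice per group gives 80% power at a two-sided 5% level. I can't just rescale the old readings, since the evidence is narrow and no correction factor is established. The grant should specify both readouts.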